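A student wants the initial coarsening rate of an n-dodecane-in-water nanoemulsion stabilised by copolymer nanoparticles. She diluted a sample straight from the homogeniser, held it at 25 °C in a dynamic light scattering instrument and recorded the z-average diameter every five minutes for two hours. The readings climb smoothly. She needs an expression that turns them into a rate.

Over weeks of storage, z-averages can miss coarsening, and droplets need separating by size. These readings cover a fresh, diluted sample's first two hours, when light scattering does follow ripening, so the usual derivation applies.

Curvature raises the oil's solubility by an amount proportional to 1/r, where r is droplet radius. Diffusion acts over distances comparable to r, making dr/dt proportional to 1/r². Integration gives r³ = r₀³ + ωt. Halve each diameter, cube it and fit a straight line against time. The slope ω is the initial rate, which should not be extrapolated over weeks.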